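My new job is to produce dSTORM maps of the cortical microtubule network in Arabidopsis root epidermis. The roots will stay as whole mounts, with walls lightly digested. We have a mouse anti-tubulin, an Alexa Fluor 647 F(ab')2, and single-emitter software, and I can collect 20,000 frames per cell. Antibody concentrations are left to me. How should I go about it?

The obvious fear is breaking microtubules by freeze shattering, but with whole mounts I won't be doing that.

Keeping the tissue whole does mean detecting faint, separate events with a lot of stained material behind them. In that setting, a label is also a source of noise. Each addition raises the glow against which the others are measured, and the chance of two firing together.

For me the label is the secondary. The wall restricts TIRF, so I can't confine excitation to a thin layer, and the bundles concentrate dye within it. If I reached for the customary 1-10 µg/mL, I might get a lovely confocal image and a shapeless reconstruction, then wrongly blame fixation. Other labs have had mixed outcomes, so my own roots must decide.

I'll hold the primary near 1 µg/mL and take the secondary far lower than habit suggests. I'll begin at 0.04 µg/mL for three hours at 37°C, alongside 0.02, 0.1 and 0.4. For each I'll estimate localization precision, counting background, and follow individual filaments across the cell. I'll keep the most precise condition in which they stay continuous, expecting it near 0.04-0.1 µg/mL.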